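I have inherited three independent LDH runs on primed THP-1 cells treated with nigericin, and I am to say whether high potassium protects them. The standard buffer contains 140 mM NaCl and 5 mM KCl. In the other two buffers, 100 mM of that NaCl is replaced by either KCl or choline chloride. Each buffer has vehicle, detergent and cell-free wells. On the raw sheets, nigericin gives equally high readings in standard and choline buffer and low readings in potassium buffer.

A quick answer from raw absorbance could mistake a difference in background or total releasable LDH for protection, so I need to normalize within each buffer.

Is one potassium concentration enough? It would not be if the comparison salts were suppressing death themselves. That can happen when salts are added on top of medium in amoebic killing assays, where everything may protect at a high dose and only titration reveals selectivity. Here the salts were exchanged at constant total concentration, and choline buffer gives as much release as standard buffer. There is no extra salt load and no protective control to hide a difference. I will do the usual analysis.

1. I will subtract each buffer's cell-free blank and check that the readings lie in the assay's linear range.
2. I will inspect the vehicle wells for injury from the buffers alone, and the detergent wells for comparable total signal.
3. I will calculate percent lysis as 100 × (nigericin − vehicle)/(detergent − vehicle), taking all three values from the same buffer.
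4. I will average replicate wells within each run, leaving three independent values per condition.
5. I will compare potassium with standard buffer and with choline buffer, paired by run, and report the differences with confidence intervals. The choline comparison tells me whether simply lowering sodium could explain the protection.
6. I will plot every run and put the buffer compositions in the legend.

If the pattern survives normalization, I will write that high extracellular potassium selectively protects these cells under these conditions, as expected if death requires potassium efflux. I will also note that these plates measured lysis, so showing that potassium leaves first would take a separate measurement. The question I was given can be answered from the existing runs.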